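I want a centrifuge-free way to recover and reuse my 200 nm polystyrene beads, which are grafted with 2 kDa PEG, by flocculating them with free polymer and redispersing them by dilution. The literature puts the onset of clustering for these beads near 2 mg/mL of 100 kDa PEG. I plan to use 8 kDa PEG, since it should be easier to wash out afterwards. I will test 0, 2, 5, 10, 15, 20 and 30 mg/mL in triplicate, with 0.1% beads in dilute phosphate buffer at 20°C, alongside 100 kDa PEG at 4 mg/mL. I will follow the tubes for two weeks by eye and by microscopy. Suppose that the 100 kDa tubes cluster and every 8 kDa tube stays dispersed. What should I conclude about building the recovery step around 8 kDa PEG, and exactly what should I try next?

Clustering with 100 kDa PEG would show that these beads can flocculate in this buffer, and two weeks is ample for collisions at 0.1% solids. Microscopy should also catch clusters too small to settle. So I would believe the negative result, but only for the conditions tested.

For bare hard spheres, my range looks generous. Smaller coils give a thinner depletion layer, but there are more of them per milligram, and the two effects nearly cancel. That would put the 8 kDa onset within a few fold of 2 mg/mL.

My beads are not hard spheres, though. The grafted PEG forms a soft, repulsive layer a few nanometres thick, comparable to the roughly 4 nm radius of an 8 kDa coil. Small chains can partly enter it, which weakens their exclusion, whereas a 100 kDa coil of about 15 nm is excluded well beyond it. The dilute phosphate matters too, since it leaves any residual surface charge repelling over several nanometres. Both effects could erase a short-range attraction while sparing the positive control. I therefore expect a much higher threshold for 8 kDa, and 30 mg/mL is still below its overlap concentration of roughly 50 mg/mL.

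Adding more PEG has costs. It thickens the liquid and raises its density towards that of polystyrene, with buoyancy matching at around 300 mg/mL. I could get clusters that barely settle, and then need so much dilution that the washing advantage disappears. Beyond overlap, the attraction also gets shorter in range, so success is not assured.

I would conclude that 8 kDa fails up to 30 mg/mL in this buffer, which justifies neither abandoning it nor building around it yet. Next I will test 0, 30, 50, 75, 100, 150 and 200 mg/mL in triplicate, each with and without 100 mM NaCl, keeping the beads, temperature and 100 kDa control unchanged. The salt-only tubes will reveal any aggregation unrelated to free PEG. I will score clustering and overnight settling separately, then decant and dilute any sediment tenfold with plain buffer to check that single beads return.

I think clustering somewhere in that series is more likely than not, but am less sure of useful settling. I will adopt the lowest concentration that both settles and redisperses, and otherwise use 100 kDa.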